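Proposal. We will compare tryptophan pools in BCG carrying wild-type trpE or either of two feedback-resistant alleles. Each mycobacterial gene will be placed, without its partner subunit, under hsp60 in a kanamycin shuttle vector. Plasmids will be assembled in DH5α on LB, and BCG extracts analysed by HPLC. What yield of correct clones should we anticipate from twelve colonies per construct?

Review. Your assembly strain will itself be expressing enzymes that ignore their stop signal. When a plasmid's product harms its carrier, the survivors tend to hold empty or damaged copies. Here hsp60 drives TrpE in DH5α, and the variants probably cause harm by consuming chorismate or making excess anthranilate. The yield could be normal for the wild type and zero for both variants, leaving you with only a control.

The evidence is slim, but such constructs can fail completely in DH5α, and neither LB nor omitting the partner subunit can be trusted to prevent it. Please have electrocompetent BCG ready, and deliver the desalted variant ligations directly into it. Plate all the cells on 25 µg/mL kanamycin and budget three weeks. Screen those colonies by junction PCR, then digest and sequence amplicons spanning the promoter and complete insert.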